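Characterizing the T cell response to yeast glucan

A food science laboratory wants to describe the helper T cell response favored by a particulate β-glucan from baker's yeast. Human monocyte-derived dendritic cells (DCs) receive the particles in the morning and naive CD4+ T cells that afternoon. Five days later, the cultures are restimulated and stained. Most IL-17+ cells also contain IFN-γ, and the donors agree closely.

Before crediting this phenotype to the glucan, repeat the experiment with longer DC priming. Dectin-1, the glucan receptor, induces IFN-β and then integrin β8, which helps release active TGF-β. This cytokine restrains IFN-γ co-production, but the integrin takes roughly 16 h to peak. T cells added earlier start responding without that restraint, and five days together will not compensate. Every donor shares the bias.

Prime each donor's DCs for 3 h and for 48 h, keeping unstimulated controls. Culture them 1:1 with naive T cells for five days, giving extra short-primed wells active TGF-β1 at 20 ng/ml. After restimulation, report total IL-17+ frequency and the co-producer fraction, which is double-positive cells divided by all IL-17+ cells. If both longer priming and added TGF-β1 turn a majority into a minority, the afternoon start probably produced the original phenotype.

These timings rest on limited work with curdlan and killed Candida, so establish your own by following active TGF-β with reporter cells. Always give the priming time with the conclusion.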